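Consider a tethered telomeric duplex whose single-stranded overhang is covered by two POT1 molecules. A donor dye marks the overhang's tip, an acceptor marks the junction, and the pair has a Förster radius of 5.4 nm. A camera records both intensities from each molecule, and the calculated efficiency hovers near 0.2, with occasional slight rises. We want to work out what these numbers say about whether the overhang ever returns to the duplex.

Each reading comes from a single separation r through E = 1/[1 + (r/R0)^6]. Inverting gives r = R0(1/E − 1)^(1/6), so 0.2 means about 6.8 nm. This puts the tip on a sphere around the acceptor. That sphere includes points straight out from the junction and points close to the duplex, so low efficiency cannot establish extension.

Now suppose the tip swings to within 5.8 nm of the acceptor. The signal rises only to 0.4. An acceptor 2 nm nearer the landing point would report almost 0.9. DNA advances 0.34 nm and turns about 34 degrees per base pair, so four or five steps supply roughly 1.5 nm of travel and nearly half a turn, enough for such a difference.

Because the landing point is unknown, we must fix the donor and try acceptors at the junction and about four and eight base pairs in, under equal conditions and each with its own bare and bound baselines. Time averaging dilutes brief visits, so we inspect hundreds of separate traces at 100 ms or faster. The site with the highest excursions lies roughly nearest the tip's approach, provided washout, concentration and competitor controls show that the protein stays bound. Dye orientation keeps these distances approximate.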